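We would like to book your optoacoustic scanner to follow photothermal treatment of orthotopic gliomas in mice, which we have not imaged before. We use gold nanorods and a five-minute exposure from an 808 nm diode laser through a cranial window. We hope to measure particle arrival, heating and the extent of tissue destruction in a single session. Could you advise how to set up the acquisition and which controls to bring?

I'd use multispectral scans for particle arrival, fast single-wavelength imaging for heating, and repeat multispectral scans after cooling for damage. One session is feasible, but pilot two or three mice first, as destruction needs histological confirmation.

Acquire about ten wavelengths from 700 to 900 nm before injection, then every five to ten minutes. PEGylated rods often accumulate over many hours, so consider injecting the previous day, with a separate baseline. Bring the particles and their spectrum for a phantom test, since imaging pulses can reshape rods even below 20 mJ/cm².

For heating, record near 800 nm for one minute before, throughout, and five to ten minutes after exposure. Expect a few percent signal increase per degree, although perfusion changes bias this and it fails with coagulation, around 50 °C. Check it against a fine thermocouple in the pilot. If the signal falls during exposure, don't assume cooling and raise the power, as the rods may be reshaping or coagulated brain may be scattering light away. Coagulation can also raise the signal, so check the direction against your pilot histology. Afterwards, an oxygen challenge helps reveal nonperfused tissue, which you can compare with H&E sections, ideally at 24 hours.

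Bring tumour-bearing controls for laser with saline, rods without laser, and no treatment. Laser alone matters most, because blood also absorbs at 808 nm.

Before booking, please send your window material and diameter, tumour depth, irradiance and animal approval. Glass distorts ultrasound, so use thin polymer film if possible, and allow time to test that your treatment fibre fits beside the detector.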